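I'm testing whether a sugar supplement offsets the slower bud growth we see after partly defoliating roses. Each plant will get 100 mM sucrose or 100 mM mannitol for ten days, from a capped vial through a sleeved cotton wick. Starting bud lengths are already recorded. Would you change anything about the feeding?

Stem wicks are the standard choice, and their weakness is that sugar at 300 mM and above can crystallize on the cotton despite a sleeve. Such doses need direct feeding through a cut leaf rachis. Your 100 mM is comfortably inside the wick's working range of up to 200 mM, so keep your design.

Pass each wick through a 0.5 mm hole roughly 5 mm beneath the node. Look over the cotton when refilling, as usual, and compare elongation between the sucrose and mannitol groups.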